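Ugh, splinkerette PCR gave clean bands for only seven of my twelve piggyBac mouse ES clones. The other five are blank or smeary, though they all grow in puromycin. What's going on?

Most likely those five have no restriction site at a useful distance from the insertion, so the junction fragment is too long to amplify or too short to see. Repeat them with a different enzyme and a matching adaptor, and amplify from both transposon ends. Check that the enzyme doesn't cut between your primers and the junction.

For the smeary clones, suspect many insertions or too much template. Dilute the first-round product 1:100 and 1:1,000 before nesting. If several bands emerge, sequence them separately, and use less transposon plasmid next time.

Poor DNA or ligation comes next. Run uncut and digested DNA on a gel, amplify a housekeeping gene, and carry a good clone through the repeat with freshly annealed adaptor.

Some clones may also have integrated the plasmid randomly, which gives puromycin resistance without a normal piggyBac junction. PCR across each transposon end into the backbone is a quick test, with a product indicating integrated or lingering plasmid. A true junction reads from the terminal repeat through TTAA into mouse DNA.

I'd run the DNA and backbone checks first, then the second enzyme. For any holdouts, try inverse PCR or shearing followed by adaptor ligation and sequencing. If you only need a few mapped clones, carry on with your seven.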